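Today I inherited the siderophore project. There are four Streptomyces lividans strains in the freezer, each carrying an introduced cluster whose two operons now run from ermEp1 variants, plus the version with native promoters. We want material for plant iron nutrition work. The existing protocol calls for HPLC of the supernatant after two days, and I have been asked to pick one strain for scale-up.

I shouldn't read "constitutive" as "early." These promoters can postpone production by about half a day and keep it going for extra days, so day two could pick the wrong winner. I don't know whether that carries over to this host. I'll measure product and dry weight for all five strains in triplicate every 12 h, adding 18 and 30 h, until at least 96 h and a plateau. Then I'll compare maxima. I also need reporter curves for each promoter, since strength alone tells me neither its timing nor whether the operons are balanced.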